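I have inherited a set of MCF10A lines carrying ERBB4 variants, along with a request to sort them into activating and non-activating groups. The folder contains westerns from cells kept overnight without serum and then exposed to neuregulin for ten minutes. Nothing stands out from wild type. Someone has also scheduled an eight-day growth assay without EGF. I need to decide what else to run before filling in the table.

I notice that the westerns and the growth assay ask different questions. Ten minutes tells me how the receptor responds to sudden ligand. An activating variant can look ordinary there and still carry more phosphate after days without EGF. So I cannot put anything in the negative column yet.

What I need most is a set of lysis plates beside the growth plates. I'll thaw early passages, verify expression and include wild type, vector and S303F as a known activator. A day after sparse seeding, I'll wash out EGF, keep 10% serum and the remaining supplements, and maintain each line with or without 50 ng/mL neuregulin-1β. On day 8 I'll blot, calculate phospho/total ERBB4 and divide by wild type in that medium.

I'll call consistent increases activating, with more confidence if growth agrees. Support for exactly eight days is thin, so S303F must separate before I trust any negative. Whatever still matches wild type goes into Ba/F3 cells without IL3 for another test.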